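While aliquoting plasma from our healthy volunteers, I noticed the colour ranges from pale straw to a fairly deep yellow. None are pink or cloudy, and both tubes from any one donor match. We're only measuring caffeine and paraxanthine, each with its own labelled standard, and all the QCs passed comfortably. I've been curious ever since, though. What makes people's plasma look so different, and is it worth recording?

That range is normal, and it mostly reflects different amounts of a few pigments:

- Bilirubin, from haem breakdown, supplies much of the yellow. It varies several-fold among healthy people, rises with fasting, and runs higher in Gilbert's syndrome, a harmless trait found in roughly 5% of people.
- Carotenoids from foods such as carrots and leafy greens add yellow to orange, depending on diet over the preceding weeks.
- Supplements can contribute, particularly beta-carotene or high-dose riboflavin.

Matching tubes from each donor fit a real difference between people, and the lack of pink or cloudiness argues against appreciable haemolysis or lipaemia. Your results should be fine, since each labelled standard compensates for matrix effects on its analyte. For reassurance from data you already have, check that the internal standard areas in the darkest samples resemble the rest.

It's worth a brief note if that's easy, such as "straw to deep yellow, no visible haemolysis or lipaemia". A photo of the rack against white paper is handy if the samples might be reused for colorimetric assays, where bilirubin can interfere. There's no need to grade each tube or exclude any.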